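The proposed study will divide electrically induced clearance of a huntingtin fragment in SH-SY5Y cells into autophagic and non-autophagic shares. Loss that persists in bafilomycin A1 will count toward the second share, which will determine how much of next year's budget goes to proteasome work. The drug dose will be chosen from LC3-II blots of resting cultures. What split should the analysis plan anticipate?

The dose will be validated in resting cultures but trusted in stimulated ones. Electrical stimulation can take LC3-II in bafilomycin-treated SH-SY5Y cells back to approximately vehicle level. The probable explanation is a weakened block, which would inflate the non-autophagic share, although drug loss or reduced autophagosome formation is also possible. We will therefore predict no split until we have checked our fragment-expressing line.

**Design.** Drug and vehicle will each be paired with stimulation and with a sham handled in the same way. Treatment will continue through stimulation, and all cultures will be lysed at its end.

**Qualifying analysis.** From loading-normalized LC3-II, we will calculate drug minus vehicle separately for sham and stimulation. The sham difference must be clearly positive, and the stimulated difference must be at least as large.

**Decision.** An absent sham difference will trigger troubleshooting of the drug or assay. A reduced stimulated difference will leave persistent loss classified as unassigned. Only when both criteria are met will we count that loss against autophagy and use it to justify proteasome spending.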